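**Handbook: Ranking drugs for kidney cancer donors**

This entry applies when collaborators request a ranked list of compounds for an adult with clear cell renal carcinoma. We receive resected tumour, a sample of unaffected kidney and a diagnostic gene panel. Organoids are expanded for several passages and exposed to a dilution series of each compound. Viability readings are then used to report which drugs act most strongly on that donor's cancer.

Expand the organoids with EGF and without A83-01 or R-spondin1, or your ranking may describe normal kidney.

1. Exclude both additives from the outset, because they boost contaminating epithelium and the cancer seldom needs them.
2. Retain EGF even in VHL-mutant cases, because the mutation rarely brings the independence it suggests.
3. Remove each supplement singly from tumour and unaffected tissue in parallel. Prefer removals that reduce only normal growth, since tumour cultures alone cannot demonstrate selectivity.
4. Verify parental mutations and copy number before dosing, because the medium cannot guarantee purity.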